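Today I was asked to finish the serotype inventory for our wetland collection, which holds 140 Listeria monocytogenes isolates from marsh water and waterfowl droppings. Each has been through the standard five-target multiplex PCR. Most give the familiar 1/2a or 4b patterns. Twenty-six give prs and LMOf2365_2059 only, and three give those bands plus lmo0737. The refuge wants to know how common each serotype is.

The 26 need the most care. The key says 1/2b, 3b or 7, but markers can come and go while antigens stay the same. Sequence type (ST) 782 is a 4b clone lacking LMOf2365_1900, and some 1/2a strains have lost lmo0737 and gained LMOf2365_2059. Both occur in water and would inflate my 1/2b count. Controls, singleplex repeats and in silico PCR would all confirm the misleading pattern.

First, I will record profile, final serotype and supporting method separately, marking the 26 as provisional.

Second, I will check the other three for purity. In a pure culture their profile is real and points to 1/2a. An additional LMOf2365_1900 band would instead indicate the 4b variant IVb-v1.

Third, I will sequence all 29 and cluster them with references of known serotype by core-genome multilocus sequence typing (MLST), disregarding the software's PCR serogroup. Serotype 1/2a belongs to lineage II. True 1/2b and ST782 share lineage I, so I need the clone as well.

Fourth, if sequencing is unavailable, I will order full O and H serology on live cultures. O antigens separate 4b from 1/2b, and H antigens separate 1/2a from 1/2b. If neither is affordable, I can screen with seven-locus MLST or extra lineage-specific and 4b-specific targets, though those markers can move too. Anything unverified gets reported as "PCR profile IIb, serotype unconfirmed."

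Fifth, I will settle conflicts in favor of serology or the core genome, and inspect each missing marker's flanking genes to distinguish true loss from an assembly gap. I will not assume that a whole ST shares one pattern, since ST912 and ST1082 vary internally.

Finally, I will divide the number reassigned by the number of 1/2b-profile isolates independently checked. The PCR works for most common clones, but the frequency of exceptions in nature is unknown, so I need my own figure.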